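How can something be present and fail to register?

Electron microscopists often judge how many motor proteins coat a microtubule from the diffraction signal of their regular spacing. Motors that bind well but wobble spoil that regularity, so a crowded filament scores as sparsely coated.

Likewise, biochemists find a protein's neighbours by attaching an enzyme that marks them with biotin. Some neighbours take the mark poorly, possibly for lack of exposed lysines, and get overlooked. Each method demands a property besides the one being studied, which brings me to your project.

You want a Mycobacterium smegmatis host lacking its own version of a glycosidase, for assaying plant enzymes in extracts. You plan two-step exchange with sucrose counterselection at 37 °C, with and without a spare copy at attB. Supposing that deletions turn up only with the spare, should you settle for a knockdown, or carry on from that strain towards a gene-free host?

Settling would let an isolation procedure decide what can live, and such procedures lose whatever fails any of their stages. Viability is your equivalent of binding or proximity. The added demand, like order or accepting biotin, is getting through recombination, competition and sucrose. The spare might help only there, and you would be accepting residual enzyme in every assay needlessly.

I would carry on, because a deletion obtained only in a merodiploid can be perfectly viable alone. Confirm the native deletion, then introduce an empty attB vector with a different marker, using the same amount of gene-carrying vector as a control. Select for the incoming marker alone, screen for loss of the old one, and check by PCR and Southern blot. Fall back on knockdown if the empty vector won't swap in. If it goes in about as easily as the control, those colonies are your host.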